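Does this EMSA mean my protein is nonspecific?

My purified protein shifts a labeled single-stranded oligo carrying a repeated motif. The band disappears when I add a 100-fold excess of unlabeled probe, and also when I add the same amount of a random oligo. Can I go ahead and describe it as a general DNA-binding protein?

Best answer: It could still be strongly selective. At that excess, even a tenfold weaker competitor removes about 90% of the band. You may also have labeled the strand it likes less.

Prepare each motif strand separately, the duplex, and scrambled controls of matching length and composition. Titrate protein against each, for example by surface plasmon resonance, and compare apparent dissociation constants. Similar values would support nonspecific binding among those sequences. Meanwhile, report that it binds DNA, including unrelated DNA in excess, and that its preference is undetermined.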